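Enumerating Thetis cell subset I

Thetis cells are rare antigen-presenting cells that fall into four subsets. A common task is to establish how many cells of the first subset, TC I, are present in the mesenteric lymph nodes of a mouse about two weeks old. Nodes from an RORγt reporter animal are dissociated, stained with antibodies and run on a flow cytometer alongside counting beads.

Count TC I as lineage-negative, MHCII-high, NCAM1+ cells, whatever their RORγt signal. Work within live, single CD45+ CXCR6− events, and place the NCAM1 boundary with a fluorescence-minus-one control. This subset expresses RORγt so weakly that demanding a positive reporter cuts the count roughly in half, and RORγt-Cre fate mapping fails to mark most of the omitted cells. Reporter status is therefore recorded only after the population has been defined. Support for this gate is limited to one reporter, age and site, so confirm it elsewhere by sorting and sequencing the reporter-negative cells.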